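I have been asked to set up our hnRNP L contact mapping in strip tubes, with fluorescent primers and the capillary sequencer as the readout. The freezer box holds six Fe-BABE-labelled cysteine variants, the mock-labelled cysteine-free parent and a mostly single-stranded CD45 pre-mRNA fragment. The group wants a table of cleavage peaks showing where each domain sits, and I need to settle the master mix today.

The sequencer will faithfully report every cut, including those from protein parked on chance CA-containing patches. An all-purified mix leaves those patches open. I should therefore try dilute nuclear extract, whose proteins probably mask them well enough to justify losing some radicals.

My mix will contain 9% splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate and 0.1 µM snap-cooled transcript in binding buffer. Each variant goes in at 0.9 and 1.2 µM, about tenfold over RNA, since what saturates naked RNA may fall short here. The strips get 30–45 minutes at 30°C, a chill, and 10 minutes on ice with 5 mM fresh ascorbic acid plus 0.025% H₂O₂. Then I quench, clean up and extend.

I will scale traces by their constant peaks and divide each area by the parent's area in the same mix. Values from 2 upward enter the table as strong, and values of 1.2–2 as weak pending repeats.

The size of the gain is unknown and the evidence slight, so a duplicate strip will omit extract. Whichever gives consistently higher ratios becomes our standard.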